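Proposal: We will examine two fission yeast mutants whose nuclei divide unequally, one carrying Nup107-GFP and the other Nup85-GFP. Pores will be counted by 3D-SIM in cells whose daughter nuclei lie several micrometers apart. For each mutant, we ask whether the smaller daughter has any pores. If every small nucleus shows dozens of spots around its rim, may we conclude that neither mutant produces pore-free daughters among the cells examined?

Review: Many readers will worry about light from the larger sister, but several micrometers is far beyond the microscope's blur. I paused longer over the use of a different label in each strain, since counts obtained through different reporters can disagree without any biological difference. Nucleoporin markers do this in fission yeast, for unexplained reasons, and could make one mutant seem to pass on more pores than the other.

Such an offset may well be present here. The question, though, is whether each small nucleus has any pores, and the mutants are never ranked. Whether another marker would show somewhat more or fewer, dozens of spots around the rim would still mean that pores are there.

The conclusion would stand as worded. Proceed with the existing strains.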